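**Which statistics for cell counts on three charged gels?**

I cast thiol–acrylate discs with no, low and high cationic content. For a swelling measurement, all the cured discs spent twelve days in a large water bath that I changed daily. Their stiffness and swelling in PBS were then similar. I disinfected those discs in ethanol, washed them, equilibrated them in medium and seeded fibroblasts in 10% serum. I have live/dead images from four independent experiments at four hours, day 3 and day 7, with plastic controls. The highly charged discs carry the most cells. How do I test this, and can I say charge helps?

**Best answer**

Yes, provided the difference holds up in an ordinary comparison of the formulations.

This kind of result can mislead when gels go from the mold to the culture plate with only a brief rinse. Something left in them, probably unbound polymer or solvent, can keep cells off neutral gels, while strong charge compensates. Such gels need several days of dialysis before you interpret the trend. Your finished discs all spent twelve days in a large excess of regularly changed water, which does the same job. You can go ahead with the data you have.

1. Count live cells in each image and divide by the imaged area to get cells/mm². Use the same counting rules throughout.
2. Average the fields within each disc, then the discs within each experiment. Your sample size is four per formulation, however many images you took.
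3. Plot those values at each time point, with plastic alongside. If scatter grows with the mean, analyze log densities.
4. At your main endpoint, run an ANOVA with formulation as the factor and experiment as a block. Use Dunnett's test to compare each charged gel with the neutral one.
5. Report each cationic-to-neutral density ratio with a confidence interval.
6. Outline individual cells and measure spread area and circularity, which is 4π × area/perimeter². Values near one indicate round cells. Summarize these by experiment too.

Use the four-hour images to choose your wording. A gap that is already present then points to better attachment, while one that opens later points to growth, survival or retention.

Since stiffness and swelling are similar, a clear difference supports saying that cationic content improves colonization by these fibroblasts in 10% serum. Describe the water bath and disinfection in your methods so that others can prepare the same material.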